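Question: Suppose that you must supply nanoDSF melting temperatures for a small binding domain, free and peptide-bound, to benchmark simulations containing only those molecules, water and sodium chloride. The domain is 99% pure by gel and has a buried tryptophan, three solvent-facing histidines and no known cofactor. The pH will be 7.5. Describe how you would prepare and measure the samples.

Model answer: Weak signal is a common concern with small proteins, but the buried tryptophan should report unfolding well.

The harder requirement is that a real sample match an exact list of ingredients. A purity test sees only certain kinds of contaminant, and an unseen one that binds the native structure will make it more resistant to heat. Here the gel is blind to metal ions, which the histidines could retain. The benchmark would then be too high, and a correct simulation might be rejected.

Since even non-metalloproteins can carry adventitious metal such as zinc, possibly elevating Tm, I would compare untreated and stripped material. I would equilibrate washed Chelex to pH 7.5, then mix it separately with half the protein, buffer and peptide, at roughly 50 mg/mL for one hour. With the resin removed and pH and concentration verified, I would melt both versions, free and bound, in triplicate at one ramp rate. The modellers would receive the treated values, with the treatment stated.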